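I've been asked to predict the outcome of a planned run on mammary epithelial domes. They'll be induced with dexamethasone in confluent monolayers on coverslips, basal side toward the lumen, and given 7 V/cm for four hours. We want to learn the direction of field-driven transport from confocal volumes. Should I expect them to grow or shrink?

These cavities are held down by cells that may themselves move under the stimulus. Wherever that's so, mechanical emptying can outweigh filling, and I need separate predictions for moving and resting tissue.

Kidney domes shrink while their monolayer migrates in a field, probably through rim damage, yet grow when it's stalled. Their transport appears to be lumenward, just as in oppositely polarized cysts. I suspect that mammary domes will do likewise, in which case shrinkage would falsely suggest secretion.

To find out, I'll track the sheet in the field. If it migrates, I'll titrate the PI3K inhibitor LY294002 around the kidney value of 25 µM, watching for reversal, and give the stalling dose from an hour before stimulation onward. My tentative prediction is growth relative to drug-treated shams, and I'll test it only on domes with measurably still surroundings.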